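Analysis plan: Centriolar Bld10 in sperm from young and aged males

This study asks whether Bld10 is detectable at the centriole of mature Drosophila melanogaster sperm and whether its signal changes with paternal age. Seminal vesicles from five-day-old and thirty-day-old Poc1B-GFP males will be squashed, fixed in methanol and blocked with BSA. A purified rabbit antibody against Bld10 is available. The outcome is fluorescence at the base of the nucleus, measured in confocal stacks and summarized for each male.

The choice of detection reagent matters more than any later calculation. Most goat and donkey IgG conjugates bind at or beside the mature sperm centriole in the absence of primary, whatever their dye or target species. That signal partly overlaps the centriole, so a GFP mask cannot exclude it.

1. We will detect the primary with a far-red anti-rabbit alpaca VHH, keeping a chicken IgY secondary as the alternative.

2. Before collecting data, we will apply the conjugate alone to mature sperm of both ages, using the final incubation and imaging settings. We will accept only a reagent and dilution that leave the nuclear base blank. This check is required because support for VHH and IgY is qualitative and covers few products. Spermatocytes and early spermatids will not serve as background controls, since they can be negative with an unsuitable reagent.

3. If the conjugate fails, we will retitrate or replace it. We will not presume that serum blocking, shorter incubation or Fab fragments help, because the binding mechanism is unknown.

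4. After primary incubation and washing, squashes will receive the conjugate overnight at 4 °C. Three five-minute washes in PBS with 0.1% Triton X-100 and three in PBS will precede DNA counterstaining and mounting.

5. Every batch will include conjugate-only slides and slides with concentration-matched nonimmune rabbit IgG, since the primary might also bind nonspecifically. Batches with a focus at the nuclear base in either control will not be interpreted.

6. A scorer blind to age will locate centrioles by Poc1B-GFP, which persists when most markers are lost, and measure far-red intensity minus local background. Ages will be compared with the male as the unit, and control values will be shown alongside.

7. We will attribute the signal to Bld10 only after confirmation with fluorescently tagged Bld10 or sperm lacking the protein.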